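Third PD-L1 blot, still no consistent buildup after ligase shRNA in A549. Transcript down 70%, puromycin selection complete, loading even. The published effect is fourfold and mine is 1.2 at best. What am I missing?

My best bet is that you have too much ligase left. A 70% drop in transcript can leave enough enzyme for normal turnover. In order, I'd consider these causes:

- The knockdown is too shallow. Blot for the ligase or an established substrate, and if neither shifts much, switch to pooled CRISPR knockouts with two guides.
- There is too little PD-L1 being made. Basal levels are low in A549, so try 10 ng/mL interferon gamma for 24 hours, and match the paper's cell line and stimulation if they differ.
- You're measuring the wrong band. Glycosylated PD-L1 runs broadly around 45 to 55 kDa. The real signal should rise with interferon and collapse to about 33 kDa with PNGase F, which also makes quantification easier.

To separate these, induce control and knockdown cells, wash out the interferon, and give six hours of DMSO, 10 µM MG132 or 100 nM bafilomycin. Include uninduced lanes. A gap appearing after induction means synthesis was limiting. If an inhibitor raises PD-L1 equally in both lines, degradation is continuing through residual ligase or another route.

Then compare half-lives with a cycloheximide chase (50 µg/mL, sampling at 0, 4, 8 and 12 hours). If a confirmed knockout changes neither level nor half-life, this ligase probably contributes little in your A549 cells.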